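What does a negative actually exclude? In my phage reading, less than I thought. A bacterial isolate that gives no plaques may still produce new phage in broth. Plaques need successive rounds of infection to travel through agar, so a list of hosts based on them can be too short.

The Cas13d reading is similar. Intact ribosomal RNA is taken to mean that these RNA-cutting enzymes have spared bystanders, yet one passes that test while upsetting many genes. It may simply favour other RNAs. Either way, absence of a chosen symptom gets mistaken for absence of activity.

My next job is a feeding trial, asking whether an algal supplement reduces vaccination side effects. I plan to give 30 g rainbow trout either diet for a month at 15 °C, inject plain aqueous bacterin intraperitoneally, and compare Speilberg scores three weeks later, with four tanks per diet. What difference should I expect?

I have picked a single symptom too, and anything that bypasses it will read as nothing. Adhesions are my plaques, or my fragmented RNA, while the activity I care about is tissue reaction. Without oil, both diets will probably score near the bottom. Yet trout given plain bacterin often develop pigment without adhesions, perhaps half of them by then, on thin evidence. The scale recognises pigment only at grades 5–6. I could dismiss a useful supplement, believing there was nothing to improve.

I can't predict whether the diet helps, but I can give it a fair test. I will grade pigment and adhesions separately, 0–3 each, checking the fat under the injection site, and add buffer-injected and uninjected fish on both diets. Those grades still omit fluid and fibrin. So I will note swelling before opening, record fluid, and have injection-site and organ sections stained with martius scarlet blue, even when the fish look normal.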